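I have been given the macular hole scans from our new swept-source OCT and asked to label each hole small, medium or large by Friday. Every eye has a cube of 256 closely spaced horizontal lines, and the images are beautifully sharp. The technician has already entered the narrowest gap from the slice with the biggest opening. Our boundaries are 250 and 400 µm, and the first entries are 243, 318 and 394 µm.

I need each hole's waist along its widest direction. Tight spacing catches the center, but every slice still runs horizontally, and most oval holes point elsewhere. These entries are therefore approximate lower bounds.

I'll request about 24 hole-centered radial sections, find the widest meridian, and measure its narrowest gap. Until then, I'll report raw values with the scan mode, flagging 243 as possibly medium and 394 as possibly large.

Ordinary rasters lose around 50 µm, and our cubes probably lose less. Averaging radial minus horizontal readings in the same eyes will tell me how much.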